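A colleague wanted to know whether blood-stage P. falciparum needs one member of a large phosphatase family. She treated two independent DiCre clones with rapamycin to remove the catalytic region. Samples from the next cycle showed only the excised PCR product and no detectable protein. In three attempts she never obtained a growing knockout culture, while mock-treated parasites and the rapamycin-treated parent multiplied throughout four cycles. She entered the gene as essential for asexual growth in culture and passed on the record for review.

A missing knockout line can mean either that the mutant cannot grow or that the mutant was never made. The second explanation matters when the only evidence is a selection that returned no integrants. Construct and locus problems recur with every attempt, and in a redundant family they can account for most failures. Such genes have to be listed as undetermined.

Here, however, the mutant was made. PCR showed that the catalytic region had gone, and the protein disappeared with it. She then watched those parasites fail to multiply. The size of the family and the usual rate of failed integration therefore give no reason to weaken her conclusion.

The ordinary checks are also satisfied. The mock-treated cultures show that the modified clones can grow, the treated parent shows that rapamycin alone does not explain the arrest, and agreement between clones argues against a peculiarity of one line.

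Accept the entry as written, with the PCR, protein data and growth curves attached. Her wording correctly limits it to asexual growth in culture.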